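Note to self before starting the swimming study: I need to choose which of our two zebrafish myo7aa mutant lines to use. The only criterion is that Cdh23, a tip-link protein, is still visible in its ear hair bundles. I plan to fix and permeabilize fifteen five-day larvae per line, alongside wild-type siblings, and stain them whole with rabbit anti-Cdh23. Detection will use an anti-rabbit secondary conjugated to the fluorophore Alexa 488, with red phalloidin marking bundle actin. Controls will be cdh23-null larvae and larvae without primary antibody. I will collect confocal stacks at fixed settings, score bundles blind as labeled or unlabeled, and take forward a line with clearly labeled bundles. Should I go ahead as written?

Your choice depends on seeing real Cdh23 in bundles, so consider first what could make a line look positive when it is not. The rabbit antibody might bind another bundle protein, but that signal would persist in the cdh23-null larvae. Autofluorescence, stray secondary antibody or phalloidin signal leaking into the green channel would appear in the larvae without primary. With fixed settings and blind scoring, those errors are unlikely to pass as clear labeling.

A false negative could arise because antibodies enter the enclosed ear of a five-day larva less readily than phalloidin does. Red bundles alone would therefore not prove antibody access. Your wild-type siblings test this, along with survival of the epitope after fixation, so you would recognize a failed stain before rejecting either line.

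The mutation itself might complicate scoring. From general knowledge of these fish, myo7aa mutants have splayed bundles, which could scatter a small signal at the tips. However, phalloidin lets you find the bundles independently of Cdh23, and stacks cover their full height. You might overlook faint labeling, but you want a clearly labeled line, and fifteen larvae with many bundles each should reveal one. Mistaking siblings for mutants is also unlikely, since the balance defect is normally obvious by this age.

Could the label be real and still mislead you? Cdh23 in a bundle does not establish intact tip links or working transduction, and that would matter if you were selecting for either. Your only criterion is that the protein remains visible there, which is exactly what this stain measures. Nor do you need to rank the lines by brightness, because either qualifies if both are clearly labeled.

I am fairly confident that the plan will answer your question, although it cannot guarantee that either line retains the protein. Go ahead as written, and take forward a line whose bundles show clear labeling that is absent from your negative controls.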